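Dear student,

When is equal treatment unfair? Pectate lyases, enzymes that attack plant cell walls, are ranked by how well they soften leaves. Some prefer acid and others alkali, so injecting them all in one buffer can make a powerful enzyme seem almost dead.

Likewise, simulators often shrink all electrical charges by one customary factor. This suits magnesium but can leave calcium binding too weakly, probably because calcium keeps more of its charge. In both cases, the winner is whichever candidate the default suits.

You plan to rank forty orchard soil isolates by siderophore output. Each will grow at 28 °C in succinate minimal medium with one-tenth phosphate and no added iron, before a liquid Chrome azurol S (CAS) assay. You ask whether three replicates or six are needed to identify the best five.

Your isolates also differ in their needs yet share one recipe, so replication would only sharpen a biased ranking. Succinate is your buffer or scaling factor. One *Rhodococcus* makes almost no siderophore on it but plenty on glucose, while one *Pseudomonas* does the reverse. Your best strain could finish last.

Spend the extra flasks on carbon sources: triplicates on succinate and on 20 mM glucose, plus 5 mM benzoate if possible. Reduced phosphate can cut yield almost threefold, so try full strength, about 70 mM, on several strains and keep it if it yields more. Control its interference with CAS by diluting supernatants and blank fivefold in water. Then rank each isolate by its best titer.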